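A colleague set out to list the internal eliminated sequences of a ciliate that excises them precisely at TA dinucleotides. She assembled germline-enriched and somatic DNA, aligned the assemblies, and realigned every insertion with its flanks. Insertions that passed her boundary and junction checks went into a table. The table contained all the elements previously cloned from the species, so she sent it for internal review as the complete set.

The usual approach asks whether one TA-bounded deletion explains each insertion, and its flaw is the assumption that one gap means one element. An aligner cannot anchor on a few retained bases between neighbouring IESs, so it merges them. A single cut then takes away the spacer and a TA that the soma keeps, and both elements fail together. Recovering the cloned IESs is useful evidence of sensitivity, but so small a set may include no such pair.

I recommend the following revision.

1. Rerun the filter over all equivalent gap placements, saving the failures.
2. Separately, locate somatic positions with an excess of germline read-alignment ends. Impose no TA requirement, so that TA frequency can serve as a quality check. It can approach 99%.
3. Compare the lists. For each site supported only by reads, recover the failed insertion or build a local assembly.
4. Test these sites and the other failures as pairs. This is the essential change. Find two close TAs in the somatic junction, then seek the same TAs and intervening bases inside the germline segment. Try spacers from a single base up to the shortest spacing the aligner handles reliably.
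5. Enter two IESs when each is TA-bounded, neither is below the minimum size in the confident set, and their joint removal reproduces the soma exactly. Their lengths, counting one TA each, must total the net insertion. Mark cases with several solutions.
6. Because short motifs recur by chance in AT-rich DNA, demand reads covering the spacer and outer junctions. Amplify and sequence some discordant sites from a separate preparation.

The table is probably short by only a few percent, although the frequency of pairs is unknown and splitting has no benchmark, which makes the amplicons important. Nested elements need separate scoring, using excision intermediates or a line that retains the outer IES.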